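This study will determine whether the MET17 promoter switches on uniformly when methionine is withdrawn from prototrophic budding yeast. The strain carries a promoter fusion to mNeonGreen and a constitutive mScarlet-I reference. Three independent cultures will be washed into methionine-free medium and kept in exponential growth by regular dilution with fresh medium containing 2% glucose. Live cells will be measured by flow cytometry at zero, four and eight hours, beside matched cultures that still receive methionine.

The primary outcome will be each cell's mNeonGreen/mScarlet-I ratio. This measure can create false subpopulations after glucose runs out or is removed, when some cells acidify enough to dim the green protein selectively. An mScarlet-I reporter normalized to forward scatter is then preferable. Our cells will be growing continuously on ample glucose, so their pH should remain uniform and near neutral. We will therefore keep the existing strain and its internal reference, which corrects for expression differences that size alone would miss.

We will remove debris and doublets with identical gates across samples. An untagged strain will supply background values, and single-color strains will supply spillover corrections. Corrected green will be divided by corrected red and expressed relative to the median of the methionine-fed control at the same time point.

For each culture, we will report the median and interquartile range of the log ratio and plot the full distribution. Cultures will be the unit of replication. Two reproducible peaks will be interpreted as heterogeneous reporter expression, and one shifted peak as a population-wide response.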